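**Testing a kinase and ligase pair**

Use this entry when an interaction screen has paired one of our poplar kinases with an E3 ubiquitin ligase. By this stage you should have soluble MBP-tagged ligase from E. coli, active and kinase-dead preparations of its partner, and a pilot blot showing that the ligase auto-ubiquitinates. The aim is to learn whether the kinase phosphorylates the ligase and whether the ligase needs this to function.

A quick reading of the pilot would label the ligase phosphorylation-independent, when it may be running on phosphate acquired in E. coli. This can apparently happen even without a kinase domain, and it would also mask the partner's effect. We do not know how common it is, so skip pretreatment only when intact mass shows an unmodified batch. Adjust these starting conditions as needed.

1. **Exchange the buffer.** Dialyze against 1,000 volumes of 20 mM MOPS pH 7.5 with 1 mM DTT, adding salt for poorly soluble proteins. Hold some back to record the original state.
2. **Take the phosphate off.** Use lambda phosphatase, its buffer and 1 mM MnCl₂ for two hours at 30°C. Titrate to the lowest attainable phospho-signal, since leftover phosphate may sustain activity. A stubborn signal may mean buried sites or nonspecific antibody binding.
3. **Carry a phosphatase-free mock throughout.** It reveals losses caused by handling.
4. **Stop the phosphatase.** Otherwise it will undo the kinase's work. Repurify, or add orthovanadate to all tubes if the kinase, E1, E2 and ligase tolerate it. Keep zinc-binding ligases away from heat and EDTA.
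5. **Put the phosphate back.** Give stripped ligase one hour at 30°C with kinase in 50 mM HEPES pH 7.9, 10 mM MnCl₂ (or the preferred metal), 1 mM DTT and 0.2 mM ATP. A parallel kinase-dead reaction separates catalysis from binding.
6. **Measure every state together.** Divide phospho-signal by MBP signal to correct for loading, and use equal ligase amounts in activity assays. Check for ubiquitin on the kinase, which would exaggerate the ladder.
7. **Look for loss followed by rescue.** Seeing both in signal and activity means phosphorylation probably promotes function. Loss alone could be damage. Activity retained after proven dephosphorylation means the modification is unnecessary in this assay.
8. **Limit the claim.** Strict dependence needs mass spectrometry and site mutants, and regulation in the tree needs in vivo work.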